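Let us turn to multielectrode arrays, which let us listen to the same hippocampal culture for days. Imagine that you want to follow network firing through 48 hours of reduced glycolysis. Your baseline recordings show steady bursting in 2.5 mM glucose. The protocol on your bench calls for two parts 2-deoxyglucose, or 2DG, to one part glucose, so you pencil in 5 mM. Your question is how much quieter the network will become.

Before recording, test survival at several absolute concentrations of that mixture, beginning with 10 mM glucose and 20 mM 2DG and descending through 5/10 to your 2.5/5. You might expect the bottom one to be gentlest, but it is the likeliest to kill. The ratio does not set toxicity, and your healthy baseline only tells you that the glucose was enough with nothing competing against it. An electrode reports silence whether a neuron is inhibited or dead.

So plate sister cultures matching the arrays in density, volume, glia and available fuels. Give every mixture a partner with the same glucose and mannitol substituted for 2DG. After two days, count what fraction of Hoechst-stained nuclei take up propidium iodide, and repeat with separate dissections. Include each glucose level alone as well. You need your own counts because the safe boundary is poorly mapped.

Choose a mixture that matches its partner, even beyond 48 hours, adding glucose if none does. Check that it lowers NADH/NAD+ at about two hours. Then take a fresh baseline at that glucose level and record.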